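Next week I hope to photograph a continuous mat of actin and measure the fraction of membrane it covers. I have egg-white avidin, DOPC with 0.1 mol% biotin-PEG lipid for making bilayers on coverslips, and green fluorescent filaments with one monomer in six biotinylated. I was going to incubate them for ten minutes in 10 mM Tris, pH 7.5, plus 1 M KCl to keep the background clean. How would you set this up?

Lower the KCl to 50 mM. At your pH, that lets biotinylated actin blanket an avidin-coated bilayer in minutes, while 1 M leaves it nearly naked. Save the high salt for native streptavidin; neutravidin takes either buffer.

Should you adopt different loading conditions, confirm that filaments cover your surface but stay off a duplicate blocked with free biotin. Recount them if you alter the salt afterwards.

For next week, add diluted filaments every ten minutes until coverage stops rising, wash with five to ten chamber volumes of the 50 mM buffer, and take your pictures.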